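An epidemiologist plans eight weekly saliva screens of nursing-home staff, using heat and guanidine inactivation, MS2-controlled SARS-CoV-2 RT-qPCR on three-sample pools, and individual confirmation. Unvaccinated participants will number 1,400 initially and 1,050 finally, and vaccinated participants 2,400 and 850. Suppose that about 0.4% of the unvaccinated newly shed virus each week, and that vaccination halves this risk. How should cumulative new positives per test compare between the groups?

If I follow a viral genome out of someone's mouth, it first waits in saliva, sheltered from RNases inside its particle. Heat and guanidine then break that shelter but also suppress the RNases. Infectivity is lost, while the short sequence I need survives. MS2 should flag failed extraction or inhibition, and pooling costs only about 1.6 cycles, which matters mainly for faint samples.

Might the virus appear and vanish between screens, especially in vaccinated people? RNA usually remains detectable for a week or more. Missing an extra fifth of vaccinated infections would move the ratio from 0.5 to 0.4, so I see room for a modest shift at most.

I also wonder about the steeper vaccinated dropout. Dividing by tests absorbs it when weekly risk is steady, provided leaving is unrelated to infection. The first screen does catch older infections, and it supplies roughly 18% of vaccinated tests against 14% of unvaccinated tests. Even tripling its yield would only lift the ratio to about 0.53.

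I therefore expect about half as many new positives per test in the vaccinated group, roughly 0.2% against 0.4%. With steady attrition and each person counted once, that is roughly 26 positives in 13,000 tests against 39 in 9,800.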